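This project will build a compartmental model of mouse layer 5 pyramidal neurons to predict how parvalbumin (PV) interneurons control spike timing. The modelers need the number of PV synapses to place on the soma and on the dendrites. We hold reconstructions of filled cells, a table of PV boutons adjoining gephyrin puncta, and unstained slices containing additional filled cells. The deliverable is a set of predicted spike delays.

Derive the model's synapse numbers from receptor-confirmed contacts, corrected by compartment, before running simulations. The existing table probably omits a fifth to a third of somatic synapses but only a tenth of dendritic ones, because gephyrin is more often undetectable on somata. The model would inherit too little somatic input.

1. We will label the spare slices for PV, synapsin and GABA-A receptor α1.
2. We will count touching, synapsin-positive PV boutons within 0.15 µm of surface α1 on the filled cell in 3D.
3. We will estimate false positives by displacing the α1 channel.
4. We will measure somatic and dendritic detection rates against a subset identified by electron microscopy. Borrowed rates rest on little evidence, and α1 may also miss synapses.
5. Each compartment will receive (count − false positives)/detection rate synapses.

We will also simulate total and uncorrected receptor-confirmed contacts, flagging predictions that change. Because the function of gephyrin-negative synapses is untested, we will vary the strength assigned to the additional synapses.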